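A repaired virus is meant to show that a mutant's behavior comes from one edited gene. Yet passage and plaque purification can leave the pair differing at many other sites, which may create or mask the effect.

Likewise, E. coli K-12 seems a neutral host for attaching foreign sugars to proteins, but remnants of its own surface-sugar pathway can interfere, possibly through competition for precursors. Both stocks carry unadvertised functions or faults.

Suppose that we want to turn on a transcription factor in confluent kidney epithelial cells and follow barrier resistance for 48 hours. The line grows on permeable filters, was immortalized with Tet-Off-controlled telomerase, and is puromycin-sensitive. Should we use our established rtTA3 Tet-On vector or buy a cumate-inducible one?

Again a well-used stock is being taken as neutral, so its effects would be charged to the new construct. The Tet-Off activator tTA corresponds to the bacterial remnants, and the untreated culture to the imperfect viral control. Premature expression could make an active factor seem inert.

Immortalization machinery can override an inducible vector. In HGrC1 granulosa cells, tTA drives Tet promoters without doxycycline despite rtTA3. A high baseline with little induction is therefore likely here, though untested, and doxycycline might also shut off telomerase. A Tet reporter lacking rtTA would settle whether tTA is active, since parental cells should then give strong, drug-suppressible signal. Choose cumate, and verify that expression is low before induction.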